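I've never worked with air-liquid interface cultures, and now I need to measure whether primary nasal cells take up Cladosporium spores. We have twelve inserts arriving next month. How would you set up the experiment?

I'd add prelabelled spores apically, counterstain those left outside, and count uptake in confocal stacks, which also distinguish real entry from spores lodged among cilia. Use four inserts for a pilot and eight for the experiment.

Ask whether the inserts arrive fully differentiated, since that otherwise takes about four weeks after airlift. Let mature cultures recover for several days, feeding only from below every two or three days, typically with 0.5 mL for 6.5 mm inserts. Look for beating cilia, no apical leakage and stable electrical resistance. The day before exposure, remove mucus with a ten-minute wash in warm PBS containing calcium and magnesium.

Meanwhile, grow Cladosporium on potato dextrose agar at about 25°C for seven to ten days. Harvest in a biosafety cabinet, filter out hyphae, and label with sulfo-NHS-biotin. Practise staining spores alone, because their melanin can dim fluorescence. Start with about 300,000 spores in 25 µL per 6.5 mm insert, keeping the volume small to avoid submerging the cells.

After exposure, wash three times and stain outside spores with fluorescent streptavidin in the cold. Fix in 4% paraformaldehyde for 20 minutes, permeabilize, then add a second streptavidin colour, phalloidin and DAPI. Cut out the membrane and mount it cells upward with a spacer. Internal spores carry only the second colour and lie within a cell's actin outline.

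For the pilot, try that dose and a fivefold higher one at 6 and 24 hours. Then use four inserts at the best condition, two exposed for an hour at 4°C as binding controls, and two without spores. Count at least ten random fields each, reporting internal spores per thousand cells. Uptake may be rare in healthy epithelium, so include macrophages on coverslips as a positive control. If the pilot shows almost none, submerged nasal cells are a cheaper way to optimize detection. Inserts from one donor are technical replicates, so general conclusions will need more donors.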